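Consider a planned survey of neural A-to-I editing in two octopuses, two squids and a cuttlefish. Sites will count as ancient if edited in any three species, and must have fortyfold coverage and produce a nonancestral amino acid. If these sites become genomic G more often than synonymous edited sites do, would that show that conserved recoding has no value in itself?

The argument treats a historically defined subset as the strongest candidates, then extends its average to everything. But history does not sort cases by present advantage, and an average can conceal opposing classes. Nonrestorative sites that now prefer G may substitute rapidly, masking others preserved for their editability. The omitted restorative sites may be valuable too, since their ancestry shows only that G was once tolerated. Dismissing all recoding would go beyond the result.

Instead, include both kinds and ask whether fixed preferences can explain the total. Count recoding and synonymous sites above 10% editing as N and S, and below 5% as Nw and Sw. Assume that weak sites prefer A and that stronger unwanted editing is purged no less effectively. Without adaptation, at least N − S × Nw/Sw prefer G. Give these the background synonymous substitution rate and the others the nonsynonymous rate, and test by simulation for missing substitutions.

Labs find both faster and slower replacement in coleoids, and nobody has resolved why. Call ancestral editing without the tested descendant, then change the calling rule with species fixed, and the species with the rule fixed.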